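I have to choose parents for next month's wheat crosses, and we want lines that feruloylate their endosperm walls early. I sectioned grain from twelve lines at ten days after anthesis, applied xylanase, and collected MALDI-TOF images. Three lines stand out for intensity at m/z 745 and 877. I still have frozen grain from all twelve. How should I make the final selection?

Remeasure before choosing, because your leaders may simply be the most acetylated lines. Arabinoxylan this young yields abundant acetylated oligomers at 743 and 875, and their M+2 isotopes bury the weak feruloylated peaks you ranked.

Section the frozen grain and include acetylxylan esterase in the xylanase spray, first verifying on a standard that it preserves ferulate esters. Raise the dose until the peak series spaced by 42 Da, including 743 and 875, are gone. Then select parents by the surviving 745 and 877 signal relative to the nonferuloylated oligomers.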